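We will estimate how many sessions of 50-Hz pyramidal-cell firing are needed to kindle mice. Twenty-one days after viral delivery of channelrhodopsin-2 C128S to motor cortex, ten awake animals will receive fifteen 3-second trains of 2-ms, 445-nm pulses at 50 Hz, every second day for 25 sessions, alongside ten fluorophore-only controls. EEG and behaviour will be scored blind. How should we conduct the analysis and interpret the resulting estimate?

I'll trace the 50 Hz from the light source to the final session count. The pulses reach the cortex 20 ms apart and open the channels. But C128S is a step-function variant, which takes roughly 100 seconds to close, against about 10 ms for wild type. Following the pulses would require substantial closure within each 18 ms gap, and almost none occurs. The first pulses build a plateau of current, and the rhythm is lost there.

What does that plateau become? It gives sustained depolarisation, outlasting each train by tens of seconds or more and possibly bridging trains. Cells may become merely more excitable, fire irregularly at their own rates or, with strong expression, enter depolarisation block. Repeated illumination also parks channels in long-lived nonconducting states, so later trains may deliver less drive.

At the EEG, activity outlasting the light could then be scored as an afterdischarge when the channels are simply still open. Fluorophore-only controls cannot reveal either problem.

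So I wouldn't interpret the result as sessions of 50-Hz firing. Mice may or may not kindle, but any count would describe prolonged C128S depolarisation. I would switch to a fast opsin such as ChETA or ChR2 E123T/T159C and verify spike following throughout the trains. Then I would analyse sessions to a predefined self-sustaining seizure by Kaplan–Meier, censoring unkindled mice at 25 and reporting the median, if reached, with its interval. If C128S must stay, I would close it with yellow light after each train and report only sessions of that illumination protocol.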